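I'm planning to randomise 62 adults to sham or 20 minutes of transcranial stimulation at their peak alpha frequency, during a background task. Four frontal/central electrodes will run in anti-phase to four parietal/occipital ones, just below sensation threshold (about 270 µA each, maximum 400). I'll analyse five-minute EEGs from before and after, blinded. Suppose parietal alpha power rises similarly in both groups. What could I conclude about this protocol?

A rise in both groups wouldn't surprise me, because alpha power often climbs as people settle in and tire during a long task. Your sham group captures that drift, so the stimulation effect is the difference between the groups' changes.

My first thought is whether 270 µA is too little to be a fair test. But that is per electrode, and four together deliver roughly 1.1 mA, up to 1.6 mA, which is within the usual range for alternating-current stimulation. Twenty minutes is also a conventional duration. Staying below sensation helps preserve blinding, and recording before and after keeps the stimulation artefact out of your EEG. I don't see a reason there to discount the result.

How firmly you can read it depends on precision. With 31 people per group, you have roughly 80% power for a difference of 0.7 standard deviations, and the 95% confidence interval will extend about 0.5 standard deviations either side of your estimate. I'd compare post-stimulation log alpha power between groups, adjusting for baseline, and report that interval. An estimate near zero would argue against a large effect while leaving room for a small one.

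You could conclude that this protocol produced no detectable increase in parietal alpha power beyond sham in the five minutes recorded afterwards, and that the shared rise most likely reflects time spent on the task.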